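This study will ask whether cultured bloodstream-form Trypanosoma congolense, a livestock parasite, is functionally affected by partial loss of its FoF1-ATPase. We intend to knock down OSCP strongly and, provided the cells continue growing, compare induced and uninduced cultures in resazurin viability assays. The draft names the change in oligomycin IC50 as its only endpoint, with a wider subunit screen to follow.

We will add carboxyatractyloside, an ADP/ATP carrier inhibitor. In bloodstream T. brucei, strong OSCP knockdown lowers its IC50 at least tenfold, whereas oligomycin's merely halves and is easily overlooked. We expect a similar advantage in T. congolense but will check it, calculating uninduced/induced IC50 for both drugs.

Carrier protein also halves in the T. brucei knockdowns, so our pilot will include a roughly 50% carrier knockdown. A drug giving a large shift there cannot identify ATPase loss alone. We will screen with whichever drug better reveals OSCP depletion, and declare complexes lost only after native blots confirm it.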